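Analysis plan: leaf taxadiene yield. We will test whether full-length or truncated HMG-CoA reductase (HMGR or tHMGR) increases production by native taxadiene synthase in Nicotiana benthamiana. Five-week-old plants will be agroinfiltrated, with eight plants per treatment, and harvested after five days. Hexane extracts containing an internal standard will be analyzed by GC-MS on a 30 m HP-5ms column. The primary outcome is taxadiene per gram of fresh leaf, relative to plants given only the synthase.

Express each reductase without the synthase as a control, and quantify taxadiene only after separating it from any peak in those controls. HMGR, and especially tHMGR, raises a native compound that elutes roughly 0.1 minute before taxadiene and shares m/z 272, 257, 122 and 107. Routine integration can show a severalfold gain when taxadiene is unchanged. Empty vectors, replicates and internal standards cannot reveal this, because the treatment creates the extra signal.

1. Infiltrate six groups: empty vector, synthase alone, each reductase alone, and each reductase with synthase. Balance the total Agrobacterium density with empty vector.
2. Acquire full scans over m/z 30–300 for all groups and a taxadiene reference.
3. Overlay m/z 272 and 122 with the host compound's distinguishing ions, 218, 203, 175 and 147. Compare spectra from the front, apex and tail with the reference and the reductase-only extracts, paying most attention to the front.
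4. If both compounds occur, mix synthase-only and tHMGR-only extracts. Adjust the oven program or column until this mixture resolves, then rerun every sample under those conditions.
5. Integrate only taxadiene, normalize to the internal standard and leaf mass, and calculate ratios to the synthase-only mean with confidence intervals.
6. Accept an increase only if the resolved peak grows, matches the complete reference spectrum and is absent from all groups lacking synthase.
7. If separation fails, record the effect as undetermined. Do not subtract the reductase-only area, since the synthase might alter the amount of host compound.

The compound's structure is unknown, and its abundance and separation may vary, so our own controls will govern these decisions. We expect little real gain, because HMGR supplies the cytosolic mevalonate pathway while the synthase draws mainly on the plastid MEP pathway. If none is found, we will next test DXS and geranylgeranyl diphosphate synthase.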